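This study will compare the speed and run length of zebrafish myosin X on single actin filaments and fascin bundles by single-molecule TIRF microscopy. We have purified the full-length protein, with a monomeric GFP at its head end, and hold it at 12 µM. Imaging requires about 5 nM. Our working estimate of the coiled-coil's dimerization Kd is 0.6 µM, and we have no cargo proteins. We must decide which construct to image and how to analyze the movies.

The primary analysis will use the existing full-length protein. For each chamber, we will finish the actin surface and focus first, dilute straight from 12 µM to 5 nM, and load at once.

At equilibrium, about 85% of chains would be paired in the stock and under 2% in the chamber. The lower figure applies only after the dimers have had time to separate:

f(t) ≈ f_final + (f_stock − f_final)exp(−k_off·t),

where f is the dimeric fraction. Kd does not fix k_off, and an assumed on-rate is too uncertain to justify abandoning this construct. Autoinhibition is also tolerable, because an active minority can supply the runs.

We will record at 5–10 frames per second and report speed and run length for each track type. Runs per micrometer of actin per minute, counted in unbleached fields and plotted against time since dilution, will define the collection window.

Dimer lifetime is unmeasured, and the zebrafish protein may behave differently. We will therefore also load a dilution that has been left standing. Fewer runs there would support carryover from the stock.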